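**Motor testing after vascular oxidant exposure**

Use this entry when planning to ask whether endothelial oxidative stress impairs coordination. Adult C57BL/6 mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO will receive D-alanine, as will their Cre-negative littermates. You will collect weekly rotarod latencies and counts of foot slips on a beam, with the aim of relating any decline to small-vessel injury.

Motor scores from these mice reflect peroxide made in every cell that has lost the stop cassette. Those cells include endothelium and nearly all lumbar dorsal root ganglion (DRG) and nodose neurons. Activation causes sensory ganglion degeneration and ataxia, which are easily blamed on vessels.

1. **Breed the same allele to Tie2-Cre (JAX 008863).** This step matters most, because it provides arterial expression without detectable expression in DRG neurons. Cre-negative controls cannot separate the two sites.
2. **Stain lumbar DRG from untreated adults of both crosses.** Label the transgene, NeuN and CD31 to tell neurons from adjacent capillaries. This shows which cells are targeted, but cannot explain how they came to be.
3. **Check the staining controls.** Vessels should be positive, and Cre-negative, allele-positive littermates should be blank. Resolve any leak or background first, since either could mimic targeting.
4. **Include the nodose if you will also assess an organ with vagal sensory input, such as the heart.** It is not established that Tie2-Cre spares this ganglion. A driver that labels the relevant neurons needs replacing.
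5. **Verify enzyme activity in vessels from each cross.** Otherwise, normal behavior might only mean an inactive transgene.
6. **Match dose, duration and testing.** Unequal treatment could create a false difference between drivers.
7. **Compare the phenotypes.** Provided Tie2-Cre spares the relevant neurons, a shared deficit supports an endothelial origin, although both drivers can also target blood cells. A deficit limited to Cdh5-Cre points to neurons, with a vascular contribution still possible. Expect that second pattern for ataxia, which this enzyme does not cause under Tie2-Cre.

An inducible Cdh5 driver switched on in adults might avoid neurons, but validate it before use. Our default is to run both constitutive crosses before describing any motor deficit as vascular.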